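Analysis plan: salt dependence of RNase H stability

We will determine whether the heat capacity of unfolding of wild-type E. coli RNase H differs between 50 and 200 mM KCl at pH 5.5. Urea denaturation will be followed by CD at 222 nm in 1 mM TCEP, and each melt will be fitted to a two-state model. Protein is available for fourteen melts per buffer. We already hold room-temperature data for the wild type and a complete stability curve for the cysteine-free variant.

The lower temperature limit of the fit will be established in each buffer before any ΔCp values are compared. Below about 15°C, this protein's apparent ΔG stays roughly level, even with TCEP and overnight equilibration. The behavior hinges on one cysteine, so our variant's curve cannot set the limit. Relying on one cold, one middle and one hot temperature would conceal the plateau and could understate ΔCp by around a quarter.

Sampling. Duplicates at 15, 25, 35, 42 and 50°C will form the core set, subject to adequate native baselines and solubility. Duplicates at 5 and 10°C will be held back as tests.

Incubation. Cold samples will stand overnight or longer. Warm incubations will be shortened if aggregation appears, and midpoints from two incubation times must then agree to about 0.1 M.

Model. The core set will be fitted to ΔG(T) = ΔHs + ΔCp[T − Ts − T ln(T/Ts)], with T in kelvin, Ts the temperature of maximum stability and ΔHs the enthalpy of unfolding at Ts.

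Cutoff. Test points will be compared with the extrapolated curve. A plateau would put 5°C roughly 1 kcal/mol too high. Any cold range deviating systematically beyond combined replicate and prediction uncertainty will be excluded, while conforming points will be retained. We will raise the cutoff stepwise to check that ΔCp rises and then stabilizes, since 15°C may not suit both buffers.

Thermal melts. Tm will serve as a ΔG = 0 point only if cooling restores at least 80% of the CD signal. We do not expect the wild type to qualify at this pH.

Reporting. Intervals for each ΔCp and their difference will come from bootstrapping within temperatures. These do not capture model bias, so residuals, cutoff sensitivity and excluded points will also be shown. The plateau is attributed to non-two-state behavior of unknown mechanism and will not be interpreted as added stability.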